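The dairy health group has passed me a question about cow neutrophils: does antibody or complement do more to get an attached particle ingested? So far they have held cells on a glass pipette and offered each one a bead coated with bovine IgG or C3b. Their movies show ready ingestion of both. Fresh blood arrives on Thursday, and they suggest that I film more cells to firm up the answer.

More movies would only refine the success rate of hand-fed cells. Pipette feeding can make C3b look as effective as IgG even when bound C3b beads often remain outside in suspension. I do not know whether cattle cells behave this way, so Thursday's blood should go into freely mixed tubes.

I will use beads bearing a covalent Atto647 oligonucleotide, with matched, subplateau coatings and a bare control. After shaking ten per cell without serum for 10–25 minutes at 37°C, I will ice and split the samples. Halves get buffer or 1 µM complementary BlackBerry Quencher oligonucleotide for ten minutes on ice, followed by fixative.

Only ingested beads are shielded from quenching. My score for each cow is therefore (Q/U − r)/(1 − r), where Q and U are background-subtracted cytometry means for all quenched and unquenched neutrophils, and r is the same ratio for free beads. This assumes ingestion does not alter brightness. Counting positive cells would overlook beads stranded outside.

I will verify location by confocal imaging and save the movies for pull-in speed.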